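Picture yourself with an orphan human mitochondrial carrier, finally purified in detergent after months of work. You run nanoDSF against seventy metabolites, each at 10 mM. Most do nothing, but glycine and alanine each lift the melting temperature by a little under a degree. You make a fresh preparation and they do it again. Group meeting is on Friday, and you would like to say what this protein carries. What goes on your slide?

Your slide should say, "No convincing candidate yet." Even at 10 mM, glycine and alanine can add roughly 0.5–1°C to a carrier's melting temperature regardless of what it transports. That effect repeats, similar molecules share it, and it can top a library that lacks the true substrate.

So change the protein. Test both compounds at 10 and 50 mM on yours and on the phosphate, ADP/ATP and oxoglutarate carriers under matched conditions, subtracting each protein's own baseline. If those carriers shift similarly, broaden your library. If yours stands well above them, test transport.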